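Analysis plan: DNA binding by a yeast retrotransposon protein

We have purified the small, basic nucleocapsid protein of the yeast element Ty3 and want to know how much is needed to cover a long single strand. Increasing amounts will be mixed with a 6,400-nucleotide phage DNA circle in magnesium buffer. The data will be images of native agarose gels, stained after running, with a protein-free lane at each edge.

The customary score would be the fraction of DNA above the free band. That could miss complexes, because a protein that bridges a loose coil can shrink it enough to outweigh added mass and lost charge. We will therefore measure signal on both sides.

1. Reactions will start at 1 ng/µL DNA, about 3 µM nucleotides, in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C.
2. Protein will span 0–1 µM, with close spacing around 0.30–0.38 µM, or one per 8–10 nucleotides.
3. Faster bands will be scored as bound and compacted, slower bands as probably coated, and smears or well signal as probably aggregated. Unmoved bands will be judged against the whole series.
4. Smearing reactions will be repeated with both partners diluted together, which should favour individual particles over fused ones.
5. Atomic force microscopy will test whether fast samples contain separate compact particles.

These expectations come mainly from mature HIV-1 NCp7. The Ty3 protein may not accelerate DNA, so its thresholds will come from our own titration.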